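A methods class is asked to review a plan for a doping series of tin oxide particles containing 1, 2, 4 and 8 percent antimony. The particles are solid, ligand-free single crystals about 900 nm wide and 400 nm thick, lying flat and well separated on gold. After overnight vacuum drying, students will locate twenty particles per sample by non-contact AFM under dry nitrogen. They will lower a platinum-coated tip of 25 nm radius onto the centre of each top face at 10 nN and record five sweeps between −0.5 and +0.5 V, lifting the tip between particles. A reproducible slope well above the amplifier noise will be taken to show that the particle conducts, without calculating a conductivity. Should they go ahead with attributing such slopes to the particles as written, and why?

A slope could mislead if current reached the gold without passing through the particle. Direct contact is the first possibility, but a tip of 25 nm radius centred on a face 900 nm wide is far from any edge and sits 400 nm above the substrate. A load of 10 nN will not drive it through solid tin oxide, and non-contact imaging and lifting between particles give little opportunity to smear a metallic bridge.

Adsorbed water could carry ionic current, but vacuum drying and dry nitrogen make a continuous film implausible. There are no ligands to conduct and no touching neighbours to offer another route. Conduction along the oxide's own surface would still belong to the particle.

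Stray capacitance also produces current, but at a constant sweep rate it gives an offset that reverses with sweep direction, rather than a steady slope.

Conversely, a conducting particle could appear insulating if the small platinum contact presents a barrier, perhaps especially at the lowest doping. Contact resistance is in series with the particle, however, so it can suppress a slope but cannot create one. It would complicate interpreting flat traces, ranking the samples or calculating conductivity, none of which is proposed.

The students should go ahead as written. Antimony is a donor in tin oxide, so clear slopes are expected from most particles, possibly with some curvature from the contacts, and they can be attributed to conduction by the particles with high confidence.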